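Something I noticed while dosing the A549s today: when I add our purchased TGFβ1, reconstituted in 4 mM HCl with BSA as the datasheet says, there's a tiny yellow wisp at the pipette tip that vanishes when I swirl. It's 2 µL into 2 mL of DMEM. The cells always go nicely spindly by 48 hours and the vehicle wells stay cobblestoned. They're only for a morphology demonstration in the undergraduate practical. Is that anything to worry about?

No, that's nothing to worry about. The wisp is the phenol red in the DMEM turning yellow where the acid first meets it, and it disappears as the bicarbonate buffer neutralizes it. Your 1:1,000 dilution leaves just 4 µM HCl against roughly 44 mM bicarbonate, so the pH of the well is effectively unchanged.

The TGFβ1 is happy in the acid, which keeps it soluble, and your cobblestoned vehicle wells show that the shape change comes from the growth factor. Carry on as you are, swirling after each addition. If the students do the dosing, tell them to look for the wisp, since it's a handy sign that their 2 µL went in.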